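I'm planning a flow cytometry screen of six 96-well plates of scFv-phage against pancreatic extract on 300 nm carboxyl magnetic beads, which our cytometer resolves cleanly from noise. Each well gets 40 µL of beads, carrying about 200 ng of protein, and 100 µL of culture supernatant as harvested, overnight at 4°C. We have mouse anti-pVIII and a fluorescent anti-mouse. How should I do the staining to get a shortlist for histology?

With beads that small, the usual worry is seeing them at all, but your instrument already does.

I'd pay more attention to "as harvested", which means that the amount going into each test is uncontrolled. Almost any surface retains a little of what it's offered, and a detector aimed at a feature common to every particle can't tell why one stayed. The baseline then shifts from sample to sample.

Your cultures will differ in phage yield, and every phage is covered in pVIII. If you wash and then stain, as most people would, a nonbinder near 10^10/mL can look convincing, and your shortlist will lean towards productive cultures.

Put the anti-pVIII straight into the bead and phage mixture instead. It sounds wasteful, because free phage will compete for it, but this can hold background low and steady from 10^8 to 10^10/mL while still revealing binders. Probably the competition itself helps, by leaving less antibody for phage that are merely stuck.

After the overnight incubation, without spinning or changing buffer, add it at 1 µg/mL and shake for an hour at room temperature. Spin at 8,000 × g for 10 minutes, adapting this to your plates, wash once in PBS, and add secondary at about 4 µg/mL. Before committing six plates, try this beside the wash-first order on a dilution series of phage lacking scFv, ideally with a known binder, and confirm that delaying the wash gives you the flatter baseline.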